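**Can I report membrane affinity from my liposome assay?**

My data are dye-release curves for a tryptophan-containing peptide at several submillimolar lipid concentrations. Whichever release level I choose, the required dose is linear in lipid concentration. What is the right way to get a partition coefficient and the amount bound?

**Best answer**

Use tryptophan emission. Even excellent leakage lines give apparent coefficients, possibly severalfold higher, although the evidence is limited enough to warrant your own comparison.

Record blank-subtracted spectra of equivalent dye-free samples, exciting at 280 nm. Resolve each into free and bound log-normal bands, taking the free position and width from peptide in buffer. Calibrate the free amplitude against that known solution to get free concentration F. With total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L, and K = xW/F, where W is water's concentration. Cover both concentration ranges, since K can vary non-monotonically.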